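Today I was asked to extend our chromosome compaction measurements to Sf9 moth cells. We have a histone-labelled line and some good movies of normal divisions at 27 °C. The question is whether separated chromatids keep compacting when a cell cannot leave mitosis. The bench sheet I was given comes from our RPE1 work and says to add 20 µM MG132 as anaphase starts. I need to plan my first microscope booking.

I cannot assume that the timing transfers. Dosing at onset, or 1–2 minutes ahead, suits RPE1, but Drosophila S2 cells need about 30–60 minutes of lead. With a similar lag, my cells would lose their cyclin B and exit before the drug worked. The S2 figure itself rests on few cells, so I need to find my own window.

I will mark many metaphases in drug-free medium, image them once, add MG132 to 20 µM and leave it in. Then I will revisit them about every five minutes, allowing at least two hours.

For each cell I will plot outcome against lead time, which is onset time minus addition time. I am looking for an interval between normal exits and the point where cells stop entering anaphase. Within it, whole movies should show chromatids staying separated and condensed long after controls reform nuclei.

If that interval lies near zero, I can dose individual cells at onset. Otherwise I will keep dosing cohorts and selecting cells within it, comparing their compaction with untreated anaphases.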